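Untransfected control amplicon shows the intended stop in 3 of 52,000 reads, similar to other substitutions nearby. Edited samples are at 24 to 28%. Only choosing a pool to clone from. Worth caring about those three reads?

No. Three in 52,000 is about 0.006%, and with neighboring substitutions at similar levels, that is ordinary PCR and sequencing error. Your edited samples are more than 4,000 times higher, so those reads have no bearing on your choice.

There is little between 24% and 28% either, so take the healthiest pool with the fewest indels and freeze a vial before cloning. If you need every allele edited, screen generously. At 25% editing, a diploid line gives about 6% homozygous clones if the alleles edit independently, and often more in practice, so 50 to 100 clones should yield several.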